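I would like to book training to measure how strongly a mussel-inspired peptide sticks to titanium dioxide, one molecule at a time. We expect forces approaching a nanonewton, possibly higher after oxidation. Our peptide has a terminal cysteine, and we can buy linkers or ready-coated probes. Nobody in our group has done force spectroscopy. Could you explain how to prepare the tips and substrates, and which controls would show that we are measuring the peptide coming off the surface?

I would attach the peptide through its cysteine to a PEG spacer on silicon nitride tips. For a first attempt, buy maleimide-PEG probes with covalent silane anchoring and a stiffness around 0.05 to 0.1 N/m. Gold-thiol probes are simpler, but their anchoring can fail near your expected forces. When booking, ask for about two days covering preparation, calibration and analysis, and bring ten probes.

Making your own is cheaper for a long study. Clean tips with UV-ozone for 20 minutes, aminosilanise them, and apply 3 to 5 kDa NHS-PEG-maleimide for an hour, diluted about 1:10 with methoxy-PEG-NHS to favour single tethers. With either type, couple 0.1 mM peptide for an hour in degassed phosphate buffer with 1 mM EDTA at pH 6.5, then rinse well. Keep the peptide stock acidic and avoid borate, since DOPA oxidises readily and binds borate.

For substrates, use polished rutile or a smooth titanium dioxide film on silicon. Sonicate in ethanol and water, then treat with UV-ozone just before use. Start in degassed acetate buffer near pH 5, because phosphate competes for the surface. Calibrate each lever, then try a 200 to 300 pN contact force, a one second dwell and retraction at 1 µm/s. Collect about 1,000 curves on each of three tips, aiming for events in roughly 10%, and keep single ruptures that fit the expected tether length.

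Your strongest control is the same peptide with DOPA replaced by tyrosine or phenylalanine, which should bind much more weakly. Also run cysteine-capped PEG tips, and add free catechol as a competitor at the end. Hundreds of similar events from one tip support surface detachment, because a broken anchor cannot rebind.

Oxidation usually weakens DOPA adhesion to titanium dioxide, and the well-known higher forces come from covalent bonding to amine-bearing surfaces. Measure the reduced peptide first, then oxidise it, and treat a very large rupture followed by silence as probable tether breakage.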